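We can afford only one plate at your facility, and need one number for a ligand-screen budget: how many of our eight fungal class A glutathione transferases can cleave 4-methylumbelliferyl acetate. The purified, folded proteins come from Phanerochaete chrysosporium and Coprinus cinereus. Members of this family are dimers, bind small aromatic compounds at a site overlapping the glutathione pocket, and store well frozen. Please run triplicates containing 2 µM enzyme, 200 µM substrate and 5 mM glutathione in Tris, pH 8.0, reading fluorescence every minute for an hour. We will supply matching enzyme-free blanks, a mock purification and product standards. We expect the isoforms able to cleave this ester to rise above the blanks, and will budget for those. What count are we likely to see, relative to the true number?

I need to know whether every capable isoform would rise above its blank. The proteins are folded and store well, and the mock purification covers host esterases, so dead enzyme and false positives are lesser concerns.

The ester first meets 5 mM glutathione. At pH 8, roughly a tenth of that is thiolate, which can attack an aryl ester and release the same fluorophore without enzyme. Assuming a rate constant of 0.1 to 1 per molar per second, I get about 15 to 85% conversion in an hour. Matching blanks measure this loss, but they cannot restore the substrate. One turnover adds only 2 µM product, so slow enzymes could disappear into the background. Early readings should still catch fast ones.

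The surviving ester then has to bind. It is a small aromatic, and the site for such compounds overlaps the glutathione pocket. Glutathione is in 25-fold excess and, if its dissociation constant is around 0.1 mM, would occupy about 98% of those pockets. An isoform that hydrolyses the ester there could look inactive, and no blank would reveal it. I can't simply omit glutathione, though, because other isoforms may need it as the acetyl acceptor.

Could the product be hidden after release? With only 2 µM protein, binding can sequester little of it, and the standards cover the fluorescence response.

Both surviving problems remove positives. I therefore expect the proposed count to be a lower bound, probably below the true number and possibly zero, although I can't predict the shortfall.

I would use the one plate to run all eight in triplicate at zero, 0.25 and 5 mM glutathione. That takes 72 wells, leaving 18 for matched blanks and mocks and six for standards. I would budget for every isoform whose initial rate exceeds its controls at any glutathione level.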